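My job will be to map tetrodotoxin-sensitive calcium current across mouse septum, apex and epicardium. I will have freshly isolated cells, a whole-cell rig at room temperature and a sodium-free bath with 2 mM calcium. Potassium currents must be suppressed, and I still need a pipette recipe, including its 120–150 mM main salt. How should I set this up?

Whichever salt I pick will sit in every cell at sixty or more times the bath calcium concentration. With that much of anything, "almost inert" may not be enough. I am reminded of strong phosphate in bacterial broth, which can be harmless alone yet intensify inhibition by organic acids, perhaps through ionic strength.

My habitual choice would be caesium. But sodium channels let a little through, as they do potassium, and the flow would be outward. Tetrodotoxin would stop it along with calcium entry, leaving it embedded in my subtraction. Every region would read low, and my map could contain false blanks.

Since caesium efflux can bury the whole apical current, I will use impermeant N-methyl-D-glucamine at 150 mM, with 4 mM Mg-ATP and 5 mM EGTA, set to pH 7.3 with HCl. No salt or titrant may introduce caesium, potassium or sodium. All regions will get the same solutions and 10 µM tetrodotoxin. If any cell gives an outward difference current, I will allow longer dialysis and check for drift before averaging.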